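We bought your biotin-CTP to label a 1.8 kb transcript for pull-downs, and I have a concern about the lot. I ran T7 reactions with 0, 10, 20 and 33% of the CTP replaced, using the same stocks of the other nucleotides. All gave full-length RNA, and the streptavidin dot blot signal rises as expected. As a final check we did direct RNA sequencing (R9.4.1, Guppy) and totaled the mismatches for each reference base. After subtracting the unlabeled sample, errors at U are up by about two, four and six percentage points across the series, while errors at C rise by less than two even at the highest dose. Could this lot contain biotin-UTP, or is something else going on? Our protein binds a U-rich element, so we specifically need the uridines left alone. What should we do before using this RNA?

Most likely the biotin is on C. With R9.4.1 and Guppy, U is already the most error-prone base, and total mismatches can rise most at U even when only C is labeled. The pore senses about five bases at once, so a bulky label probably disturbs neighboring U calls, though that mechanism is unproven. Biotin-UTP contamination is less likely, but it would also give a dose response and a positive blot, so your totals cannot exclude it.

The quickest check uses your existing reads. At each well covered position, subtract the 0% mismatch rate from the 33% rate. Rank the positions and count the reference bases in the top and bottom 5%, about 90 sites each. With biotin on C, the top should be enriched for C relative to both the bottom and the whole transcript.

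Also group the Us by distance to the nearest C, and recalculate the excess errors at each dose, counting deletions separately. If the excess concentrates within two or three bases of a C and fades farther away, that supports a neighbor effect. If Us five or more bases from any C also worsen with dose, contamination becomes more plausible. Exclude long U runs, which basecall and align poorly anyway.

For an independent test, transcribe a short template encoding U but no C, using your 33% mix. Include a reaction without biotin and a positive control spiked with a few percent biotin-UTP. Gel purify the products to remove free nucleotides and extended transcripts, then blot equal amounts. A clean lot should give only background. Please also send us the lot number so we can review its QC records. If any check is suspicious, hold the RNA until LC-MS of the nucleotide stock settles it. This needs chromatographic separation against standards, since matching C and U analogs differ by only one dalton.

If the checks are clean, start with the 10% RNA, which should carry ample biotin for capture. Even correctly placed labels can hinder binding near your element, so include beads alone, an element mutant and competition with unlabeled transcript.

If you need to proceed immediately, or binding is weak, biotinylate the 3' end of your 0% RNA by periodate oxidation and biotin hydrazide. That leaves the internal U-rich element and its neighbors untouched.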